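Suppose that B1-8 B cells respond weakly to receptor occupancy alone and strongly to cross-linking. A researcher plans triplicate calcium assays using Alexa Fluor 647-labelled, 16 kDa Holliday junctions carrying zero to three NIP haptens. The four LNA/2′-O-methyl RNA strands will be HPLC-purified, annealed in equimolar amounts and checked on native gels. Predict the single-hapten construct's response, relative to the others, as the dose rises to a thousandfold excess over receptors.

A single hapten can occupy a receptor but cannot bridge two. Multivalent aggregates could mimic activation, but small, negatively charged junctions assembled from purified strands have little tendency to clump, and native gels would reveal substantial misassembly. Any trace species would also face competition from abundant monomer, so it is unlikely to change the ranking.

The single-hapten response should therefore rise with dose to a low plateau as receptors fill. It will exceed the hapten-free baseline but remain well below the peak responses to two and three haptens, which activate at lower doses and may decline at great excess as bridging diminishes. Even at thousandfold excess, the monovalent response stays weak.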